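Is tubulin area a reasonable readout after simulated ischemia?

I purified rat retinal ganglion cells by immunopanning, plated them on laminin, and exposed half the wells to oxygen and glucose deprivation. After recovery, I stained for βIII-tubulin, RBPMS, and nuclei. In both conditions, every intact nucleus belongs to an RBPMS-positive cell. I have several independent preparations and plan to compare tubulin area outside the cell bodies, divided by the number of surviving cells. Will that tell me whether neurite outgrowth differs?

Yes, go ahead with that measurement.

Tubulin area becomes misleading when something besides neurons contributes to it. This happens with pieces of retina cultured after ischemia: Müller cells and astrocytes crawl out in greater numbers, and some carry βIII-tubulin. The stained area can then expand without any additional axons. For those cultures, you would co-stain for GFAP and count only GFAP-negative axons at a set distance from the tissue.

Your cells were purified, however, and all of them carry the ganglion cell marker RBPMS in both conditions. There is no tissue for glia to leave and no glial population to inflate the signal. An extra glial stain would have nothing to separate.

Keep acquisition settings and thresholds consistent, mask the cell bodies, exclude debris, and divide the remaining area by the surviving cell count. Analyze coded images, average the wells for each condition, and compare conditions within each preparation. Report survival alongside the result, and describe your readout as neurite area per surviving ganglion cell in culture.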